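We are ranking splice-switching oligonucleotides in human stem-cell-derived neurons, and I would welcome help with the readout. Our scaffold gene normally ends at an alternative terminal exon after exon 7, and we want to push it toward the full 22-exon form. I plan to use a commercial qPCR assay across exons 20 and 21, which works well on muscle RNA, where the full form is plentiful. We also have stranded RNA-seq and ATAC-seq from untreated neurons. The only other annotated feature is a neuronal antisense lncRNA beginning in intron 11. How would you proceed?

Rank the oligonucleotides with an assay whose forward primer lies upstream of the promoter in intron 11. An antisense promoter can also drive a sense RNA, which here could splice an unannotated first exon onto exons 12–22. Your commercial assay would count it as full-length message, raising the baseline and making good oligonucleotides look weak. Sequencing the amplicon would reveal nothing, and neither would a muscle control in which that promoter is silent. The precedent is Trdn in mouse heart, so your gene needs checking directly.

1. Locate the short form's terminal exon and use the ATAC-seq to place the lncRNA's promoter. Work from coordinates, since exon numbering varies.
2. Inspect the sense strand of your RNA-seq for coverage resuming beside that promoter and for a new exon spliced into the host. If you find these, or coverage is too thin to tell, regard all later exons as shared.
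3. Design the main assay from exon 7 into exons 8–9, avoiding the short form's terminal exon. Alternatively, amplify from exon 11 to exon 12, which also shows that transcription passed the promoter.
4. Make sure the product depends on splicing, because antisense transcription may extend beyond its annotated end.
5. Measure each assay's amplification factor per cycle, E, by dilution series. Run the new and commercial assays on neurons and muscle, and calculate Q = E^(Cq of muscle − Cq of neurons) for each.
6. If the commercial assay gives a far higher Q, suspect an internal start. Confirm it by 5′ RACE or with a primer in the new first exon.
7. Normalize the new assay to stable reference genes, and rank candidates against a control oligonucleotide.
8. Check the best candidates by long-range PCR or long reads, since an upstream junction can also detect intermediate isoforms. Verify protein size by western blot.

If the neurons make no internal sense RNA with or without treatment, the commercial assay is fine.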